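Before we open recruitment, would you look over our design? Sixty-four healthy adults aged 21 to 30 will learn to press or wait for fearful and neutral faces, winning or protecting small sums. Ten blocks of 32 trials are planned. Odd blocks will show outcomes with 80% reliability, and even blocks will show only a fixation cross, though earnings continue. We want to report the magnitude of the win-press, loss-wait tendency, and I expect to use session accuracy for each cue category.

The fixation-only blocks are what catch my eye. With face cues and healthy young adults, the tendency you describe, Pavlovian bias, is about 40% larger in such blocks than in the feedback blocks between them. Session accuracy would give you an intermediate magnitude that describes neither. The increase does not detectably differ between emotional and neutral faces, so split by block type for both of your face sets.

Build a table with one row per participant, block and condition, retaining correct and error counts. For each block, take go-to-win minus go-to-avoid accuracy, and add nogo-to-avoid minus nogo-to-win accuracy. Summarize odd and even blocks separately.

Make the four conditions your main figure. When outcomes disappear, go-to-avoid falls and nogo-to-avoid climbs, while nogo-to-win gains a little and go-to-win stays about level. Overall accuracy improves slightly, so avoid describing the larger bias as a general decline in performance.

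For inference, specify accuracy ~ action × valence × block type × centered block number, including participant random effects. Give nogo, avoid and no-feedback the value +0.5, and their partners −0.5. You can then read a positive action × valence × block type estimate as greater bias without feedback.

Lower perceived control and extra caution are only possible explanations, and order could matter too, since block 1 includes trials before anything is learned. The model removes just a linear trend, so run a further comparison without block 1. Blocks 2 and 10 then lack a feedback neighbor on one side. Compare each of blocks 4, 6 and 8 with the mean of its two neighbors, using percent correct and then the log of (correct + 0.5)/(errors + 0.5).

Write the decision rule down now. A gap that vanishes within a narrow confidence interval sends you first to modeling early learning and trying to pool later blocks. A gap on a single scale gets separate estimates and is described as scale-dependent. A gap on both scales, or an interval too wide to judge, gets separate estimates with no cause assigned.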